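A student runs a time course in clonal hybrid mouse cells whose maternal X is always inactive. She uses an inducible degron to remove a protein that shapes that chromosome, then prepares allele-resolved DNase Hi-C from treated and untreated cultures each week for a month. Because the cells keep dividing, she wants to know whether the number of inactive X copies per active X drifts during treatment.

Hi-C pairs within a chromosome (cis) can overrepresent the inactive X by an amount that may change with folding, so copy estimates should use pairs between chromosomes (trans).

**1. Why can't she count everything and divide by the untreated culture?**

Division cancels only a bias that both cultures share equally. If depletion refolds the chromosome and increases its cis excess, unchanged copy number will look like a gain.

**2. What should she calculate each week?**

She keeps deduplicated trans pairs with both mapping qualities at least 30, removes X–X pairs, and genotypes each end independently. She divides maternal/paternal X counts by maternal/paternal counts pooled over autosomes, leaving out obvious outliers. A result near 1, within the normalized autosomal scatter, supports balance.

**3. What if the all-pairs ratio climbs while the trans ratio stays level?**

That points to a contact artifact. She should still sequence genomic DNA from the last time point, because the approach is unvalidated for degron experiments and compaction could affect trans counts too.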